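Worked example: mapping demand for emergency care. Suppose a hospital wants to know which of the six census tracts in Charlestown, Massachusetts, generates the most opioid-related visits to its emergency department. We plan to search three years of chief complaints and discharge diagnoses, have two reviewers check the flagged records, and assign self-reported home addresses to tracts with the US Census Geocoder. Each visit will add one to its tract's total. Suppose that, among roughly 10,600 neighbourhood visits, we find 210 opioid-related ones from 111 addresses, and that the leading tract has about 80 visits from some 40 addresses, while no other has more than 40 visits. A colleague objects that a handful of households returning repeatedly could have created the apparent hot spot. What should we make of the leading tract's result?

The leading tract really is the neighbourhood's largest source of opioid-related visits to this department, contributing about 38% of them.

A handful of returning households could create a hot spot if its visits came from very few addresses. Here they come from about 40, averaging two visits each, close to the 1.8 elsewhere (130 visits from 71 addresses). Even if we counted each of its addresses only once, the tract would match or exceed every other tract's total with all their repeats included. Return visits are also real demand, which is what the hospital wants to measure. We should report it as the leader, with about 80 visits from 40 addresses.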